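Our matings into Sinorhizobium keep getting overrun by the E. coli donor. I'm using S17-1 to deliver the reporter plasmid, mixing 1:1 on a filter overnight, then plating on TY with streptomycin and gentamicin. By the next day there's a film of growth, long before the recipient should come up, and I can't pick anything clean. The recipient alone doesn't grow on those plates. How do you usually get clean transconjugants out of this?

S17-1 is itself streptomycin resistant, through the Tn7 in its chromosome, and your plasmid supplies gentamicin resistance, so those plates don't select against the donor. Streak the donor alone on one to confirm.

The cleanest fix is an auxotrophic donor such as ST18, an S17-1 derivative that needs 5-aminolevulinic acid. Supply 50 µg/mL during growth and mating, then wash the cells and select on TY with gentamicin and no supplement. WM3064 works similarly with 0.3 mM diaminopimelic acid.

To keep your current donor, plate washed cells on a rhizobial minimal medium with sucrose, the recipient's vitamins and gentamicin. S17-1 needs proline and can't use sucrose. Alternatively, try TY with gentamicin and 10 to 20 µg/mL nalidixic acid, after checking that your recipient tolerates it. A triparental mating with a DH5α donor and a streptomycin-sensitive helper would also make your existing plates work.

Whichever you choose, use about one donor to five recipients and plate tenfold dilutions down to 1 in 10,000, since heavy inocula allow background growth. Include each parent alone, and expect colonies after three to five days at 30 °C, longer on minimal medium. Restreak twice and confirm by PCR, because donors can hide in mucoid colonies. If you saved any mating mix, just replate that.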